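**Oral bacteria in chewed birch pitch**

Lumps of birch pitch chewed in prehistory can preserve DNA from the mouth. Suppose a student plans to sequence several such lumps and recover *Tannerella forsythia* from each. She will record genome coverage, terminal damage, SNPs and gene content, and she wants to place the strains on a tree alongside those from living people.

Her first task is to identify the species in each lump. Good coverage and damage can come from an ancient relative of *T. forsythia*. Human calculus across continents contains one such relative, *Candidatus* Tannerella abscondita, so other oral material deserves the same check.

1. Assemble the reads de novo. Cluster the resulting genomes with references from across Tannerella at 95% average nucleotide identity, and build a phylogeny. Clusters should match clades without tracking completeness or contamination. Distrust a cluster made of one poor genome.
2. Test every lump, including those too shallow to assemble, since recovering one species does not rule out another. Map to *T. forsythia* alone, then competitively, with *Ca.* T. abscondita and *T. serpentiformis*-group genomes in the same index. Compare where reads go and their mismatch rates, excluding damage.
3. If a substantial share moves and mismatches fall, choose references from a collection that includes oral metagenome-assembled genomes. Map against every species cluster, flag mixtures, and build one SNP alignment per species. The effectiveness of this correction remains unsettled, so inspect the mismatches that are left.
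4. Map short reads to any apparently missing gene, remembering that a co-occurring species can supply hits. Assembly may miss repetitive genes and KLIKK proteases such as forsylisin. Check GC content too, because loss of AT-rich ancient DNA affects both assembly and mapping.

Why do reads end up on the wrong species? An aligner finds the best acceptable match among the genomes it is offered. Relatives share enough sequence to align, and when their own genome is absent, their differences are recorded as SNPs in the reference species. Genes they lack appear as gaps. Their DNA is just as old, so damage gives no warning.

The student should keep the single reference for lumps whose reads nearly all stay with *T. forsythia* and show few mismatches. If many reads move, or her genomes cluster elsewhere, she should separate the species before drawing the strain tree.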